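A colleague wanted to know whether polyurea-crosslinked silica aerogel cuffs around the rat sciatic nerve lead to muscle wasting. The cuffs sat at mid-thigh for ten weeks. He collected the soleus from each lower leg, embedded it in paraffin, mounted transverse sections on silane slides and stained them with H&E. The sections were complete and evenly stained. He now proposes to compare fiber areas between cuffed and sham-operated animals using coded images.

His preparation is suitable. Silane slides become a problem when the section includes the aerogel itself, which tends to come away early in staining and leave a gap. Such sections call for egg albumin-coated glass. These samples came from the lower leg, well away from the cuffs, so they contain no implant to lose, and muscle adheres well to silane. He should keep the existing slides, measure fibers in systematically sampled fields, average the areas within each rat and compare the groups as proposed.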